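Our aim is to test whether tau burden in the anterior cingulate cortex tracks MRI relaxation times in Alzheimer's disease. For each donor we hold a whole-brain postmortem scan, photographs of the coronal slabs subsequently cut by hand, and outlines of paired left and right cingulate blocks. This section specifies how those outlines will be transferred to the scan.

A quick single-surface fit could pair cingulate blocks with the wrong voxels, because fissure movement and probable front-to-back shear leave the hemispheres at different MRI depths.

We will therefore fit each side under its own 3D mask. Both fits will end with joint optimization of sparse in-plane and through-plane displacements, permitting about 7 mm in depth, since tight bounds encourage false sideways warps. We will combine them as T = wT_left + (1 − w)T_right, ramping w from one to zero across the fissure. Evidence for blending is visual, so held-out landmarks will establish our accuracy.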